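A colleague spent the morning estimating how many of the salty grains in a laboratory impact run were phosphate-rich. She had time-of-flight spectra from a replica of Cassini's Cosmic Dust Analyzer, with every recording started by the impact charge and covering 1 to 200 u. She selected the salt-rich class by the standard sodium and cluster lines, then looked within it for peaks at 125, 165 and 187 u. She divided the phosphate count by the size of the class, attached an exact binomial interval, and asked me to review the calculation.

Her calculation is appropriate. The thing to rule out with this instrument is that grains were lost while the salt-rich class was being assigned. That can happen when recording starts on the arrival of an abundant ion, because that ion and everything lighter are left out. In salty grains the missing line is usually Na⁺ at 23 u. Chloride- and carbonate-rich grains can still be recognized by their clusters, but phosphate-rich grains lack those clusters and can be overlooked. A collection containing such recordings may need both counts limited to impact-triggered spectra.

Here, however, the impact charge started every recording, and every spectrum extends well below 23 u. The sodium line was available for classifying all the subtypes, so there are no spectra to exclude and no correction factor to apply.

She should report p = k/N, where k is her phosphate count and N is the whole salt-rich class. Her exact binomial interval is suitable even if k is small. I told her to go ahead with the figure as it stands.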